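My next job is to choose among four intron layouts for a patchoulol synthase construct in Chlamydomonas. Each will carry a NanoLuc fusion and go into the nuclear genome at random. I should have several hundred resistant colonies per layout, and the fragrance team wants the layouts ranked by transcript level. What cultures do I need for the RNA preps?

Ordinarily I'd pool each plate, but if few clones express, RT-qPCR can miss real differences between layouts. Other labs' positive rates vary too much to borrow, so I'll check 96 clones per layout for luminescence against the parent.

If any layout is mostly negative, I'll screen 160 for every layout, retest the five brightest, and pool equal cell numbers for RNA. If all are mostly positive, I'll try whole pools, falling back on the brightest clones if only activity differs. Any ranking from selected clones goes to the team marked as top expressers, with positive rates listed separately.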